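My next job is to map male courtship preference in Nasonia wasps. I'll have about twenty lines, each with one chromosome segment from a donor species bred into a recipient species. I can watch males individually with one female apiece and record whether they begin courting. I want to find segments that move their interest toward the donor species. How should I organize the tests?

Ordinarily I'd offer the two pure species, but that could miss a shifted line that still rejects donor females. This happens in Drosophila hybrids carrying single melanogaster X pieces, so it's a risk to check in wasps.

I'll pilot segment-free males and several lines with donor, recipient and F1 females, using Wolbachia-cured parents for the cross. Appreciable donor courtship means keeping donor females, while courtship of neither donor nor F1 means widening the pilot. If males reject donors but sometimes court F1s, I'll screen with F1 and recipient females. Since carriers may court less overall, I'll compare targets within each line.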